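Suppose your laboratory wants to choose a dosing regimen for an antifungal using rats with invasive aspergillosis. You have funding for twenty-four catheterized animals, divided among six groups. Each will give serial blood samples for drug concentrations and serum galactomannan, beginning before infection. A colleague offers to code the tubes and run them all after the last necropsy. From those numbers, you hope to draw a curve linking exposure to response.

Accept that offer for the later tubes only. You need the baseline results while you can still change which animals enter.

Uninfected rabbits can carry persistently high galactomannan. Under treatment, such an animal looks like a failure and tends to push the exposure target upward. Subtraction is unreliable, since the background masks change, and late exclusion can gut a group of four. The evidence is limited, the cause is unknown, and your rats may be unaffected, so find out early.

First, plan reserves. To enroll N animals when a fraction p fail, expect to screen N/(1 − p). If a quarter failed, you would need thirty-two on average, and more for assurance. Estimate p from your first delivery.

Second, assay during acclimatization, before catheter surgery. Set the cutoff beforehand, starting at 0.5 and checking it against uninfected rats. Confirm positives with new blood and replace the persistent ones.

Third, repeat within a day before inoculation. This is the step to remember: nobody randomizes until somebody has read those results. If there are positives, test feed, bedding, fluids, and antibiotics.

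Fourth, sample before dosing, every one to two days, and at euthanasia. Your colleague can batch these. Turning positive after inoculation never justifies exclusion.

Fifth, if a baseline-positive rat was dosed anyway, drop its galactomannan data, blind to treatment, but retain its pharmacokinetics. Report exclusions by group.

Now use a linked pharmacokinetic-pharmacodynamic model to estimate each rat's exposure, final index, and area under the index curve. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. Choose the exposure measure by dose fractionation, and benchmark against a licensed drug at human exposures.

Finally, verify that controls start low and rise, check baselines and lungs behind any flat, high profile, and refit with excluded animals restored to show their influence.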